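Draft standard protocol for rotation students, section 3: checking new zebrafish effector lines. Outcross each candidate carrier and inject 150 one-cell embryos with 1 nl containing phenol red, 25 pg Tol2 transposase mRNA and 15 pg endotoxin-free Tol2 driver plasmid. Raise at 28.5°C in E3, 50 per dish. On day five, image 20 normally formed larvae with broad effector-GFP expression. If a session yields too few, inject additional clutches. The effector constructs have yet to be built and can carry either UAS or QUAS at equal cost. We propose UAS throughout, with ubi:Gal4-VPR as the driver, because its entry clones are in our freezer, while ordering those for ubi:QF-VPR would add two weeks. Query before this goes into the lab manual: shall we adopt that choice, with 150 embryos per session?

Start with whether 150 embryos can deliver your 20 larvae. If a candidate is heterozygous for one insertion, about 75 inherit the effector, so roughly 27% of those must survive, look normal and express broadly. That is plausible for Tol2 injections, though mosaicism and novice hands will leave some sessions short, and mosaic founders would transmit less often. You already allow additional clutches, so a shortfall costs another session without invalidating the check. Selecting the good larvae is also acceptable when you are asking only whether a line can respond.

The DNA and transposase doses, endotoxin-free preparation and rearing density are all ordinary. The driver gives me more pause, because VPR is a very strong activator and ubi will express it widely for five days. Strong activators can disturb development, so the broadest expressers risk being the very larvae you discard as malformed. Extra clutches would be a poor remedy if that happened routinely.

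The choice therefore turns on whether QF-VPR is any gentler. It shares the promoter and activation domain, but its DNA-binding domain is a different foreign protein that will also sit in those nuclei for five days. Sharing one half does not establish equal toxicity, though neither does it tell us which fusion is worse.

Only experiment supplies that answer, and the evidence so far is limited. With transposase, 15 pg of ubi:Gal4-VPR leaves essentially no survivors by day five, whereas most embryos tolerate ubi:QF-VPR. This implicates the Gal4 DNA-binding domain, although how it does the harm is unknown. Your students would be repeating sessions with a yield near zero, and any rare survivors would probably be those expressing little driver.

The freezer stock thus saves no time, and with the effectors unbuilt, switching costs only two weeks. I would order the QF-VPR clones and use QUAS throughout. Keep 150 embryos provisional until you have run one session with 15 pg driver, 25 pg transposase mRNA and a QUAS reporter, alongside siblings injected without driver. If comfortably more than 27% are normal and broadly expressing on day five, the number can go into the manual. I am confident about the choice of driver, and less so about the yield in novice hands.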